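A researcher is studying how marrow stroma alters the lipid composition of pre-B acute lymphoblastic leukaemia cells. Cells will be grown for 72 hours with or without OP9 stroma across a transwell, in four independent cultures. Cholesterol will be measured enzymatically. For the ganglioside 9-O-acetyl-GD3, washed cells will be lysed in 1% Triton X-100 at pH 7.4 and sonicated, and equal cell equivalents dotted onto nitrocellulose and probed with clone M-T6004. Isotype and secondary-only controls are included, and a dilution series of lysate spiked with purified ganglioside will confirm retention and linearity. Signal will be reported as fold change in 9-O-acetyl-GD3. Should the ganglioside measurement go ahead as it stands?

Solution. The quantity to be reported is a particular lipid, whereas the quantity measured is antibody binding to whole-cell lysate. The two are equivalent only if the lipid survives preparation, stays on the membrane and accounts for the signal.

Consider survival and sample origin first. The 9-O-acetyl ester is vulnerable to alkali and heat, but brief, cold handling at pH 7.4 should largely preserve it. Contamination with OP9 cells is also unlikely, because the transwell separates the populations and the leukaemia cells are washed. Retention is a more reasonable doubt, since Triton micelles can carry gangliosides through nitrocellulose. However, the spiked dilution series tests precisely that in the relevant matrix, so it needs no further control.

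That leaves the identity of the bound material. M-T6004 recognises an O-acetylated disialyl carbohydrate, and the ceramide that makes the molecule a ganglioside is not what defines that epitope. Similar sugar termini can occur on lymphocyte glycoproteins. A Triton lysate contains those proteins, and nitrocellulose retains them well. Stroma could therefore change glycoprotein expression or sialic acid acetylation and shift the signal without changing 9-O-acetyl-GD3. Isotype and secondary-only controls would stay clean, because this would be specific binding. The spike shows that the lipid can be detected, but cannot identify the endogenous antigen, and four cultures would simply reproduce the ambiguity. Even removing the signal with base would not resolve it, since both carriers would lose their acetyl groups.

The measurement should therefore be changed before it proceeds. Extract equal cell numbers with chloroform and methanol, remove the precipitated protein, separate the lipids by thin-layer chromatography and immunostain with M-T6004, quantifying the band that migrates with the purified standard. Two precautions apply: omit any alkaline clean-up, and keep the aqueous upper phase if the extract is partitioned, because gangliosides enter it. Whether glycoproteins contribute substantially in these cells is uncertain, but it is very unlikely that the original blot alone could justify attributing a fold change to the ganglioside.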